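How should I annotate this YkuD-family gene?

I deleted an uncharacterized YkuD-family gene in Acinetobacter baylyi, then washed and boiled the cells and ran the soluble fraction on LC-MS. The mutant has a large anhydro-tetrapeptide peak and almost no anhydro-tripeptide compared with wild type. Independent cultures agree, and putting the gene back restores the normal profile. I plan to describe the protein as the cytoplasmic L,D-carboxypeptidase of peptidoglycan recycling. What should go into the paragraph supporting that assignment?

Best answer: Hold off on that assignment. Your fragments were cut out of the wall and carry whatever stems it contained. Periplasmic L,D-transpeptidases make tripeptide stems there, so losing one can produce your result with cytoplasmic trimming intact. Either defect would replicate and complement, and boiling pools both compartments. Nearly absent tripeptide is itself a reason to examine the wall, which can keep supplying it in a carboxypeptidase mutant.

1. Start by searching your existing runs for UDP-MurNAc-tetrapeptide and UDP-MurNAc-pentapeptide. Without the recycling carboxypeptidase, Mpl joins untrimmed tetrapeptide to UDP-MurNAc, so the first becomes abundant while the second falls. After transpeptidase loss, the tetrapeptide precursor should stay undetectable.

2. Digest sacculi from both strains with muramidase. Loss of 3-3 cross-links, tripeptide stems and glycine-exchanged stems indicates a transpeptidase, as does weaker side-wall labeling with fluorescent D-amino acids. A carboxypeptidase mutant should keep its labeling and may have more 3-3 links but less total cross-linking. Calculate that total from molar percentages as dimers + 2 × trimers + 3 × tetramers.

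3. Delete the importer gene ampG in both strains, and analyze cells and supernatant. Fragments now cannot reach a cytoplasmic enzyme, so its loss should stop affecting anhydro-tetrapeptide. UDP-tetrapeptide should also drop below UDP-pentapeptide, though some may remain. A surviving anhydromuropeptide difference suggests action before import.

4. Check the location by signal-peptide prediction and an intact, functional fluorescent fusion. Assay purified protein beside a known L,D-carboxypeptidase. If your assignment is right, it should trim disaccharide-tetrapeptide to tripeptide and leave pentapeptide alone.

These expectations rest on limited evidence from one species, so judge directions against your own controls. Redundant transpeptidases, periplasmic carboxypeptidases or an Mpl that rejects tetrapeptide could change them. For now, write that the gene affects the tetrapeptide-to-tripeptide balance of turnover products, with reaction and compartment unresolved.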